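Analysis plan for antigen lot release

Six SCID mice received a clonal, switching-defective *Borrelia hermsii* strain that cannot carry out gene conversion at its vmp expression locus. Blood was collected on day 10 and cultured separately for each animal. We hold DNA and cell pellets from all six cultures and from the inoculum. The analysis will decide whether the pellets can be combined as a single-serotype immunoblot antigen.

Day-10 cultures from SCID mice are likely to be mixed when the strain can switch, because gene conversion continues without antibodies and variants accumulate beside the founder. This strain cannot carry out that conversion. The day-10 harvest is therefore suitable, and routine identity checks will govern release.

1. We will match each tube to its animal record and confirm the strain designation against the stock record. The retained inoculum will be the reference throughout.

2. We will amplify the expression locus from each culture and the inoculum, including a reaction without template. Each sample should give one product of the expected size, and the blank should give none.

3. We will run undigested and digested products beside the reference. The patterns should match, with fragment sizes adding up to the amplicon length. Any incomplete digest will be repeated before it is scored.

4. We will sequence each product directly, inspect the trace and align the read with the inoculum sequence. A clean, matching read will be accepted as confirmation of serotype. Poor reads will be repeated, and a reproducible mismatch will prompt a check for mislabeling or contamination.

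5. We will confirm the expected Vmp by immunoblot, loading equal amounts of total protein from each pellet beside the reference.

6. We will combine all pellets that pass, measure the protein concentration and freeze the lot in aliquots. The release record will identify the contributing animals and give the reason for any exclusion.

No pilot of earlier harvest dates or deep sequencing for minor variants is planned. Those measures address gene conversion during growth, and an earlier harvest here could sacrifice yield without improving purity. Material that passes the checks above will be labeled with the founder serotype and used as intended.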